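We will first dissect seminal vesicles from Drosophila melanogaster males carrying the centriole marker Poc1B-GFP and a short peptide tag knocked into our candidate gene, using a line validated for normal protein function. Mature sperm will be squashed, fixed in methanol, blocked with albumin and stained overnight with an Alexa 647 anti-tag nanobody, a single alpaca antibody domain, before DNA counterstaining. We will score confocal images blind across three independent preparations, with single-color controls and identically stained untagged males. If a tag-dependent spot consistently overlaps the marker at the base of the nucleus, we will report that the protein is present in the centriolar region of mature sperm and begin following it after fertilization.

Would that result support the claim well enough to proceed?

A small bright spot at the base of a sperm nucleus could come from probe sticking to a dense structure, so my first question is whether the signal would really represent the tag. Nonspecific sticking should occur equally in untagged sperm, as should autofluorescence. Those males are stained identically and the images are scored blind, so a spot that consistently requires the tag across three preparations is hard to explain either way. Because the tag sits in the endogenous gene and the protein functions normally, misplacement through overexpression is also unlikely.

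The marker itself might create an apparent overlap if its light leaked into the other channel. However, GFP emits mainly near 510 nanometers and Alexa 647 near 670, with widely separated excitation as well. Leakage should be negligible, and the single-color controls test it directly.

Mature sperm are tightly packed, and methanol can extract soluble proteins or weaken GFP fluorescence. A nanobody is about a tenth the mass of a conventional antibody, which helps with access, although a tag could still be masked. But masking, extraction and dimming would chiefly remove signal. They would make an absent spot difficult to interpret, whereas the proposed conclusion depends on seeing both signals together.

That leaves the question of how much an overlap can establish. Confocal resolution is roughly 250 nanometers across the image and poorer in depth, comparable to the width of a fly centriole. It could not reliably distinguish the centriole wall from material immediately around it, or show binding to Poc1B. The claim is only that the protein lies in the centriolar region, though, and the marker and nuclear base locate that region at the scale the microscope can resolve. Whether the protein persists in the egg is what the next experiment will ask.

Yes, I am confident that this result would support the claim as worded. Go ahead as planned, and if the spot appears as described, report it and begin following the protein after fertilization.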